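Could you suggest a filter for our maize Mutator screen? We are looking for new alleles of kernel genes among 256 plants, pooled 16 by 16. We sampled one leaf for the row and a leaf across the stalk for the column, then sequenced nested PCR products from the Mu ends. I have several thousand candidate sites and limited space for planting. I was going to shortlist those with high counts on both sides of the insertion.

That shortlist would lose real alleles. Junctions amplify so unequally that a sizeable minority of true insertions may show only one end, and read counts say little about genotype. Each insertion does amplify consistently between pools, so use your opposite leaves as the evidence.

Put both ends on one coordinate, sum them, and normalize by pool depth. Set a low threshold from background in unrelated pools. Shortlist everything exceeding it in exactly one row and one column, including faint or one-ended sites. Single-axis hits are probably somatic. Genotype the offspring to confirm transmission.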